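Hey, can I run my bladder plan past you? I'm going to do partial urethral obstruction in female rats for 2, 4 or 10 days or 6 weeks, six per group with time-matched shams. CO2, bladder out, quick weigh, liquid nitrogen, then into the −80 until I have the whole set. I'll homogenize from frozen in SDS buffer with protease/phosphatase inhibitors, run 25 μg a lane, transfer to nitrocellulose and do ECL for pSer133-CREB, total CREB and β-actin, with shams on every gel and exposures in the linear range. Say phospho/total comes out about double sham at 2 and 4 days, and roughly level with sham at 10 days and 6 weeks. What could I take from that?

Let's put an obstructed bladder beside its sham and ask what else differs. We might worry about phosphate loss in storage, especially if some time points wait longer. But phosphatases are effectively stopped at −80, and homogenizing from frozen in SDS with inhibitors gives them little chance to restart. To erase a late twofold rise, obstructed samples would have to lose half their phospho-CREB relative to shams stored just as long. That isn't plausible without selective thawing.

Next we have the minutes before freezing, when CO2 and handling can shift phosphorylation. Would that cancel? Perhaps not perfectly, since the obstructed bladder is thicker and cools more slowly. But the difference is a matter of seconds, and it should be greatest at 6 weeks, so it is a poor explanation for a doubling confined to the first few days.

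Then we have the tissue itself, which gains muscle, fluid and some inflammatory cells. That can change both actin and CREB per 25 μg, but dividing phospho-CREB by total CREB cancels the dilution, and same-gel shams with linear exposures cover the blotting. What remains is that the ratio averages over all cell types, which limits where we can place the signal.

So we can take the result at face value: obstruction produces an early, transient rise of about twofold in relative CREB Ser133 phosphorylation in the whole bladder, which is back near sham by 10 days and also near sham at 6 weeks. The true peak could fall before day 2. Assigning the rise to smooth muscle would take staining, and showing that it drives bladder growth would take an intervention.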